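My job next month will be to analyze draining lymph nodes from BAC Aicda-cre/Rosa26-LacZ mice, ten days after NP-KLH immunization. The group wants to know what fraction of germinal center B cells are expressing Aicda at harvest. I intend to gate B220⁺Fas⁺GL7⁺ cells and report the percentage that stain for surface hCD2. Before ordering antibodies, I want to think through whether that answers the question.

What gives me pause about this strain is the permanent label. In young animals that haven't been immunized, LacZ marks splenic T2 transitional cells at about the same rate as mature B cells, so it can't certify memory by itself. Findings vary from lab to lab, and if I were sorting memory cells I would measure T2 labeling in our mice, then add independent markers if it proved substantial.

But which signal am I actually counting? It's hCD2, which reports current Aicda promoter activity and keeps no permanent record. A cell that recombined Rosa26 while immature stays LacZ⁺, but that event won't make it hCD2⁺ in a lymph node weeks later. The stain does miss the weak expression in immature cells, but those are outside my germinal center gate.

So the timing of LacZ recombination affects neither my numerator nor my denominator, and this job needs no transitional panel. I'll order the antibodies, use our normal staining controls, and report hCD2⁺ cells as a percentage of germinal center B cells.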